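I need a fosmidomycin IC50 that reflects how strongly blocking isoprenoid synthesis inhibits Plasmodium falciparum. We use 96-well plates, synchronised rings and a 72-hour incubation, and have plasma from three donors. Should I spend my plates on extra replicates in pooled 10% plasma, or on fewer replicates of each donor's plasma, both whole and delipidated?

Best answer. You want to judge one pathway through an outcome that another could sustain. Whenever that is possible, the survivor covers for the casualty, and replication only makes the underestimate more precise. A fragment of the protein Alix holds its partner at two sites, so binding tests stay positive after a mutation destroys one.

Growth is your binding test, and the second hold is the parasite's ability to scavenge prenols. In pooled plasma, you would attribute scavenging-supported growth to synthesis that had escaped the drug.

Choose the paired design. Just 10% plasma offers enough lipid, probably geranylgeraniol, to put the IC50 about three times above the delipidated value. Dialyse after extraction, add 30 µM each of palmitate and oleate plus 6 µM cholesterol, and shift those dilutions down threefold. Calculate a ratio for each donor. Some salvage survives extraction, and lipid-rich albumin supports it too, so include a prenol kinase knockout, if available, with its range extended well downward.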